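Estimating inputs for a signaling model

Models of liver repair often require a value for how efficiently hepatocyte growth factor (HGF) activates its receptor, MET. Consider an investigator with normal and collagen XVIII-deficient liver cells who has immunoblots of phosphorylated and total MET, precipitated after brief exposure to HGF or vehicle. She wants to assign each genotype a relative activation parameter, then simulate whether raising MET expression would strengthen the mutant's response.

A whole-cell lysate contains both surface and internal receptors, although only the former were available to added ligand. Phospho/total therefore blends receptor accessibility with activation of the accessible pool. Loss of a matrix protein can change either without changing total receptor. A model that treats the ratio as efficiency alone may fit the blots yet mispredict the effect of adding receptor. The two quantities must be estimated separately.

1. Alongside the HGF and vehicle dishes, grow untreated dishes of each genotype. These define the surface pool before ligand causes internalization.
2. From the precipitates, determine R, the phosphotyrosine-to-MET ratio with the vehicle ratio removed.
3. Expose the untreated, intact cells to membrane-impermeable biotin. Quench the reagent, prepare lysates, and isolate labeled proteins with streptavidin.
4. Determine S, the ratio of isolated MET to a surface reference such as transferrin receptor. Determine T, total MET, from the input. Examine coreceptors in the isolated fraction too.
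5. Confirm that the reference is constant between genotypes, that unlabeled cells give no signal, and that cytosolic proteins are not recovered.
6. Convert R, S and T to fractions of their wild-type values within each experiment. Calculate R × T/S, or R/S if T is unchanged, and average the replicate results.
7. Report overall phosphorylation, surface abundance and the corrected value side by side.

In the model, S sets the relative starting surface pool, and R × T/S provides a provisional activation parameter. This assumes that phosphorylation is proportional to that pool. An altered value may reflect coreceptor supply and need not mean that the collagen acts directly on MET.

The approach rests on sparse evidence from a single cultured receptor system, so any shift in MET needs its own validation. Re-express the collagen to test reversibility, and reconstitute the receptor in heterologous cells with and without it to test for liver-specific requirements. Finally, compare predictions with a downstream response such as proliferation, which may track uncorrected phosphorylation.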